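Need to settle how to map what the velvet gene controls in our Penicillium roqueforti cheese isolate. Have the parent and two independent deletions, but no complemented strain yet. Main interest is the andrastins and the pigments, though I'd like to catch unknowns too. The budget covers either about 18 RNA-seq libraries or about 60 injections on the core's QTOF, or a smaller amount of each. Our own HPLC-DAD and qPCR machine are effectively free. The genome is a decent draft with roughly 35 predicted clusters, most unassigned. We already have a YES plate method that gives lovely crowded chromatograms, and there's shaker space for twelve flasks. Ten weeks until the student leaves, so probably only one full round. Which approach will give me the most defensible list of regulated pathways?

I'd spend the budget on RNA-seq and do the chemistry on your own HPLC-DAD. Transcripts point directly to clusters, including unassigned ones, whereas the QTOF would give you many features you couldn't link to genes in ten weeks.

1. Use the first two weeks for a pilot on both YES and the leaner Czapek yeast autolysate (CYA) agar. In Aspergillus niger, some compounds need the velvet partner LaeA on CYA but are made without it on YES. That may not hold for your fungus, so check before committing your one round. Grow all three strains on sterile cellophane or polycarbonate membranes for easy harvesting, and check that production holds up. Sample days 2 to 7 by HPLC and qPCR of an andrastin gene and a pigment gene. Book the sequencing now.

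2. In weeks three and four, use the medium where the parent makes your compounds and differs most clearly from both deletions. Grow three strains in triplicate for two time points, giving 18 libraries. Choose the onset of production and the period of fastest accumulation, which helps distinguish a delay from a loss. Match inoculum, agar volume and light exposure, and grow spares.

3. Take RNA, extract and biomass measurements from each plate, including the agar in the extraction. Confirm andrastin A with a standard if possible. Score spore colour and counts separately, because the melanin won't appear in your chromatograms.

4. Submit by week five for about 20 million stranded reads per library. Check the antiSMASH cluster boundaries and set up DESeq2 while you wait.

5. Call a cluster regulated when its core gene and several neighbours move the same way in both deletions, using a twofold change and an adjusted p below 0.05. Confirm the main hits by qPCR on the spare cultures.

Agreement between independent deletions is a reasonable substitute for complementation for now. Describe the pathways as velvet-dependent on the medium you used, since unchanged clusters may need velvet elsewhere and some effects will follow from altered sporulation, and list silent clusters as untested.

If naming new compounds matters more than timing, run 12 libraries (one time point, four replicates) and about 20 injections. Go entirely to the QTOF only if sequencing can't return by week eight. Either way, freeze spare extracts for later MS.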